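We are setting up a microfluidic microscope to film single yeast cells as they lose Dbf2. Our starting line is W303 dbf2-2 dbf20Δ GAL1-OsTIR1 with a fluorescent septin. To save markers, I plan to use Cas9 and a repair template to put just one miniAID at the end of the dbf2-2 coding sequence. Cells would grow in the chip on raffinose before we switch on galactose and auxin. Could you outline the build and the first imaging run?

Add CDC14-TAB6-1 before you edit dbf2-2. With DBF20 deleted, a C-terminal fusion of either one or three miniAID repeats is lethal without any induction. The defect lies in the tagged protein, so markerless editing should not avoid it. The dominant CDC14 allele compensates downstream by loosening the phosphatase's nucleolar anchoring.

1. Cross in or integrate the bypass, and verify it by sequencing.
2. Redesign the template with 3×miniAID, the version known to stop proliferating on induction despite the bypass. Recover cells at 25°C, and sequence the junctions and temperature-sensitive mutations.
3. Spot clones and their parent at 30°C on YPD and on 2% raffinose with 1% galactose, with and without 0.1–0.25 mM auxin. Tagged clones should fail only with both inducers.
4. Establish depletion timing by western blot at the imaging temperature.
5. Film untagged cells carrying the bypass under the same medium switches.

Score budding and lysis alongside the septin signal. Depleted cells can still split their rings and rebud at 30°C, so those events do not show that degradation failed.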